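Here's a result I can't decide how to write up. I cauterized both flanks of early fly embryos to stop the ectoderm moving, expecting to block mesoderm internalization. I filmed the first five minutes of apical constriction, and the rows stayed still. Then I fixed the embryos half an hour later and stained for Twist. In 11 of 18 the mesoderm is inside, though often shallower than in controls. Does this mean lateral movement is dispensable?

Not yet. My best bet is that some anchors let go after you stopped filming. The lateral ectoderm moves most as the furrow folds inward, roughly 10 to 20 minutes after constriction starts, so your movies ended before the real test.

There are three explanations to separate:

1. The anchors slipped, and the ectoderm moved late. Burns focused just 2 to 5 microns below the tissue surface tend to hold at first and then detach, probably because they fuse poorly to the vitelline membrane.
2. They held, but cells between the burns and the mesoderm stretched enough to allow a shallow furrow. More ventral burns should then block it better.
3. The mesoderm really can internalize with little ectodermal movement.

Repeat with the laser focused where the cells meet the vitelline membrane, refocusing as the egg curves. Film about ten embryos with a membrane marker for the full 35 minutes, tracking both rows and the cells ventral to them, since one side releasing can allow late invagination. Fix them individually to match each movie to a Twist cross section, and score depth blind against stage-matched controls. Include similar burns that don't anchor, since injury alone could make furrows shallow. Track cells rather than scars, because the mark on the vitelline membrane stays put after release. If mesoderm goes in while the ectoderm stays still throughout, you have your claim.

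If you must write now, say: "After bilateral cauterization, mesoderm internalized in 11 of 18 embryos, often less deeply than in controls. Immobilization was verified only for the first five minutes of constriction."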